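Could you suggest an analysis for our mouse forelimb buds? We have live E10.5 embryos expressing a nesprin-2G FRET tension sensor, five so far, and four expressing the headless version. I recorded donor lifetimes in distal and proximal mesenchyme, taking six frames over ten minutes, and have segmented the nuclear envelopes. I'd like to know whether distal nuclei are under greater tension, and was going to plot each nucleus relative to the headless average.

Find out whether headless is a valid baseline before plotting anything against it. Truncated controls generally read shorter than their sensors, but with nesprin-2G in limb buds the control can read longer even though the sensor responds to force. Your plot would then imply negative tension. This unexplained behaviour has little independent confirmation, so check your own embryos.

1. Confirm matching envelope localisation, then compare the two mean lifetimes. Similar scatter is no sign of failure.
2. Compare distal with proximal headless nuclei. They should agree. A gradient appearing in both constructs is probably artefactual.
3. Add donor-only embryos, which should top the ranking. Use them for E = 1 − τ(sensor)/τ(donor-only) if you want efficiency, remembering that they say nothing about zero force.
4. Treat sensor limb buds with Rho-kinase inhibitor or vehicle. Inhibition should shorten the lifetime, even if it already lies below headless.
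5. Stretch the tissue by micro-aspiration. Test variance as well as mean, since nesprin readings may simply broaden.

Keep headless as a baseline only if it localises correctly, is regionally steady, reads shorter, and the inhibited sensor moves at least partway towards it. A reversed order alone is no evidence of compression.

Use the same fitting throughout. Your single envelopes probably lack the photons for two free lifetimes, so start with each full field. Fit A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with your instrument response, by Poisson maximum likelihood, reverting to one exponential if that suffices. Combine each envelope's six frames, accepting that quicker changes disappear. Lock τauto and the response to the field's values and fit the remaining three parameters. Carry forward only τsignal, as averaging would restore the probable autofluorescence. Scan the window's end and let one automatic goodness-of-fit rule remove the background-dominated tail.

Once force dependence is established, answer your question with the distal-minus-proximal sensor difference in each embryo. That gives five replicates, with positive values indicating relatively greater distal tension.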